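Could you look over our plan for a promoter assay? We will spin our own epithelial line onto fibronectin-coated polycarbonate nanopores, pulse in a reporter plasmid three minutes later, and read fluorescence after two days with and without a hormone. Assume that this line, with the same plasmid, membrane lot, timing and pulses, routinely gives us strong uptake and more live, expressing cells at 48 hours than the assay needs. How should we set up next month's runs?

Set them up as you normally do. The surface is a real obstacle when INS-1 beta cells are pulsed within minutes of centrifugation: polycarbonate delivers very little plasmid, with or without fibronectin, and the remedy is about 12 nm of alumina applied by atomic layer deposition. Your line, however, already gives ample delivery and surviving, expressing cells under exactly the conditions you will use. Whatever lies behind the INS-1 behaviour, you have no shortfall to correct. Keep your fibronectin-coated membranes, spin and pulse on the usual schedule, and proceed with the hormone assay.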